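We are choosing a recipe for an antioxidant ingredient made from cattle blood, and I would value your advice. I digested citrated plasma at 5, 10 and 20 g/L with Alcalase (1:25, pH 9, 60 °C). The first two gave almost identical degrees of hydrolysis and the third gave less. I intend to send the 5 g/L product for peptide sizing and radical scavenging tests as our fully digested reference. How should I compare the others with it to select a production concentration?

A ranking made now would confuse loading with extent of digestion, and your reference could be about a third short of attainable hydrolysis. Small plasma solutes suppress the measured reaction even at 5 g/L, and agreement with 10 g/L does not rule that out.

Remake the series from plasma dialysed cold against distilled water across a membrane of about 14 kDa. Refresh the bath until it holds near 1 µS/cm. Dialysis alters protein concentration, so repeat that assay before diluting or dosing. Include untreated controls at 5 and 20 g/L to see how much cleavage you were missing.

Track percentage hydrolysis as 100VN/(m × 0.992 × 8.3), where V is titrant in mL, N its normality and m the protein mass in grams. Stop the dialysed digests at one shared value, then compare peptide sizes and scavenging at equal peptide concentration.

Lower loading may give more small peptides, while higher loading may favour scavenging. Support for that pattern is limited, so let your own assays decide. If production will omit desalting, make the final choice using untreated plasma.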